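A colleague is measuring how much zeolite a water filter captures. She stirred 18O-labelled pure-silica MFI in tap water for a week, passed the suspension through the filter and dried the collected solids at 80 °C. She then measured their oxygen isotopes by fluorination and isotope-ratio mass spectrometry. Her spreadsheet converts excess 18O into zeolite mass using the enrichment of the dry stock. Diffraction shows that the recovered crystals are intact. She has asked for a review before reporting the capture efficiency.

Most people would check the arithmetic, note the intact crystals and accept the stock enrichment. That would probably understate capture, because the particles lose label while they are suspended. Small amounts of water enter even a hydrophobic framework, and Si–O–Si bonds break and re-form with oxygen from the water. This starts within hours at room temperature and needs no detectable silanols. Diffraction and 29Si NMR may barely change, so neither can vouch for the label. The exchange affects 18O just as it does 17O.

She should first estimate the effect. The exchanged fraction is f = (x − x0)/(xw − x0), where x0 is the stock's 18O fraction, x is the zeolite's fraction after contact and xw is that of the excess water. For MFI stirred for a week, expect roughly a third to exchange. Complete capture could then appear to be only about two-thirds.

That estimate is too uncertain to use as a correction, since it is inferred from uptake in few preparations. The most important step is therefore a matched control. She should stir a small portion of the stock in the same water, with the same duration and agitation, and dry it in the same way. A shorter run cannot be scaled up linearly, because exchange can level off. Shaking is no substitute for stirring, because it can give much less exchange.

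Next, she should measure the dry control and untouched stock against a known isotope standard and calculate f. She should check damage separately by 29Si NMR and diffraction.

She can then divide her calculated zeolite mass by 1 − f, since tap water is close to natural abundance, and carry the control's uncertainty into the reported efficiency.

Finally, she should keep the remaining stock dry, use unlabelled powder for practice runs and recalibrate any reference portion that has been wet.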